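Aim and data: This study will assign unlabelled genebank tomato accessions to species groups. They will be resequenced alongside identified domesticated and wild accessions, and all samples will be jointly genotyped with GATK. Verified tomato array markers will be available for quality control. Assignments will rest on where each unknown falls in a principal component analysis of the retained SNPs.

SNP filtering: Array markers will first be screened in our raw calls, where roughly a tenth can fail hard filters despite verification. We will exclude those with QD < 2, FS > 60, MQ < 40 or SOR > 3. The remainder will serve as training and truth for variant quality score recalibration, at a 95% prior. In at least one tomato chromosome region, this reproduces a hard-filtered benchmark's clusters better than unscreened training or hard filtering alone, for the minority of SNPs on which they differ. We will apply the model to the raw callset and assign accessions using the 99.9% tranche.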